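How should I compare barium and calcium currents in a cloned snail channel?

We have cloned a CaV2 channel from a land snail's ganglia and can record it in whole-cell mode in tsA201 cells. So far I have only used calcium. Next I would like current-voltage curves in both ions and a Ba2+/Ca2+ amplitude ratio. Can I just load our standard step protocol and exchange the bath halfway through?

Most people run one ascending series per ion, but that assumes earlier pulses leave later responses untouched. Occasionally this fails in barium. Trichoplax CaV2 loses Ba2+ current pulse after pulse despite 60 s rests at -100 mV, which warps its curve and makes the ratio unreliable. Similar decay can occur in snail neurons, so check your clone first.

For the Trichoplax channel, the cure is 50 ms at -200 mV immediately ahead of each test step. Its mechanism is unknown, the settings may not be ideal, and you would have to establish whether it works on yours.

Start by repeating a step to +10 mV every 30 s from -100 mV in each ion, plotting the peaks in order. If both plots are flat, your standard protocol needs no prepulse. If both fall, suspect something else, such as general rundown.

If only barium declines, double the interval to see whether inactivation is simply accumulating. Also record in a bath that has only ever contained barium, to exclude anomalous mole fraction effects from leftover calcium.

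Should the decline remain, repeat the fixed steps with the prepulse. Success means steady barium peaks and unaffected calcium peaks. If it fails, the cause is probably different. Check leak as you go, since some seals tolerate -200 mV poorly.

Once it passes, build every sweep this way:

1. Collect a brief baseline at -100 mV.
2. Apply -200 mV for 50 ms.
3. Move without a gap to the test level, initially for 200 ms, working through roughly -50 to +80 mV.
4. Wait 30 s at -100 mV, going faster only if amplitudes remain reproducible.

Take your ratio from curves recorded with this same waveform in both ions. For bath exchanges, select cells carrying about 100 pA in calcium, so that a larger barium current stays well clamped.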